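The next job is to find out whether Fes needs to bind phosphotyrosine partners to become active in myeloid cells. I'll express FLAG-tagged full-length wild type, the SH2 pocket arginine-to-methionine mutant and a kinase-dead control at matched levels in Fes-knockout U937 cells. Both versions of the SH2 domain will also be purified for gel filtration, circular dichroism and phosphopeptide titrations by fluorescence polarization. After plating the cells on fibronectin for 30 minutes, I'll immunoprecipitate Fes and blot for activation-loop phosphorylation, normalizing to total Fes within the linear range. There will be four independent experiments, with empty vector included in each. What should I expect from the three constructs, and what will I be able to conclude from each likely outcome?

If partner binding drives activation, fibronectin should give me strong Tyr713 phosphorylation on wild type, less on the pocket mutant and little on kinase-dead Fes. Any kinase-dead signal above empty vector would point to another kinase, plausibly a Src family member, since there is no endogenous Fes. Matched expression and linear-range normalization make abundance an unlikely explanation for differences.

The harder question is what a weak mutant signal means. Replacing the arginine is a clean test when an SH2 domain is an independent docking module. In Fes, it also packs against the kinase N-lobe and helps hold the αC helix in its active position. The substitution could loosen that support and lower activity whether or not a partner is present. Gel filtration and circular dichroism will catch aggregation or unfolding, and polarization will confirm lost binding, but an isolated domain could pass all three and still support the kinase poorly. I can't say how likely that is, but it would give exactly the blot I'm hoping for.

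I'll keep the design and add a kinase assay on the full-length proteins, FLAG-purified with stringent washes, dephosphorylated and freed of phosphatase. I'll compare initial rates on a short substrate that needs no SH2 docking, with and without the binding phosphopeptide, using kinase-dead as background. If basal rates match and the mutant is low in cells, I can conclude that phosphotyrosine binding promotes activation in these adherent cells, and peptide stimulation of wild type alone would favor allostery over simple recruitment. If the mutant is already impaired without ligand, its cellular defect won't establish a need for partners. If it matches wild type in cells, well above kinase-dead, despite losing binding, the pocket is dispensable for this readout at 30 minutes.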